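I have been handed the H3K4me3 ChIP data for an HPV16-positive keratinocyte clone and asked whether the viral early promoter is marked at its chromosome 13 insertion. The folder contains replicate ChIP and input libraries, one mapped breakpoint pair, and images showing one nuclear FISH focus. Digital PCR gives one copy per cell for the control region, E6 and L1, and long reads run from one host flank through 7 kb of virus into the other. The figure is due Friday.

My first question is whether a viral read could have come from anywhere besides chromosome 13. That becomes a problem in lines with many copies, where a virus-only tandem array may accompany the mapped insertion without its two host junctions being detected. Viral enrichment then averages over arrays that may have quite different chromatin, and a lone FISH focus offers little reassurance.

Here, though, three viral targets each count once per cell, and continuous reads place that one copy between its host flanks. The whole viral content is accounted for. Southern blots and combed fibers would have nothing to apportion, so I can do the ordinary analysis.

I will build a reference containing the sequenced insertion, align ChIP and input with identical filters, and normalize for library size. Then I will calculate enrichment across the early promoter, check that the replicates agree, and compare it with known active promoters and unmarked regions. Whatever signal I find on the virus belongs to the chromosome 13 integrant, and I will label the figure that way.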